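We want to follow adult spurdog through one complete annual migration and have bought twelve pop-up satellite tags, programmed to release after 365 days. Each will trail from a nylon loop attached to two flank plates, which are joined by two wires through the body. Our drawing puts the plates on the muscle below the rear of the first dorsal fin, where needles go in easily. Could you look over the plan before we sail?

Move the plates forward until the front wire crosses the cartilage at the base of the first dorsal spine. Wires in the thin muscle alone can work their way out, shedding tags after about six to seven months.

No exact depth is established, so first dissect a similarly sized carcass. When tagging, push the front hollow needle from flank to flank where the spine starts, feeling for firmer resistance and avoiding both the hard spine and the vertebral column. Run the rear wire parallel through muscle. Evidence is limited, so inspect any recaptures for wire movement.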